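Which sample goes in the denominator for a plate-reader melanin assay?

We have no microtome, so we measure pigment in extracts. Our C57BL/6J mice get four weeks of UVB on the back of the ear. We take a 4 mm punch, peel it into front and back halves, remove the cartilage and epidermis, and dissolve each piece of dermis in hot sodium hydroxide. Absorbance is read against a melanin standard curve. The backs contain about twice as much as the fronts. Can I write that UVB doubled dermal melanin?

Best answer: Your denominator has to come from sham-irradiated mice. Repeated UVB on one face can push the opposite dermis below its normal melanin content while the combined amount barely changes. That happens in the animal, so a plate reader inherits the problem just as a microscope does.

With equal baselines and a constant sum, a back-to-front ratio R means a true fold change of 2R/(1 + R). Your twofold ratio would then be a one-third gain behind and a one-third loss in front. That is only an illustration, and you still need controls.

Punch the same position in matched shams and process them alongside treated samples. Express melanin per punch, since thickening distorts values per milligram. Using one value per half per mouse, calculate treated back over sham back, treated front over sham front, and treated sum over sham sum, all with confidence intervals. Only a higher sum supports a net gain.

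The evidence is histology from one laboratory, so let your front halves test it. Until then, report only a twofold asymmetry.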